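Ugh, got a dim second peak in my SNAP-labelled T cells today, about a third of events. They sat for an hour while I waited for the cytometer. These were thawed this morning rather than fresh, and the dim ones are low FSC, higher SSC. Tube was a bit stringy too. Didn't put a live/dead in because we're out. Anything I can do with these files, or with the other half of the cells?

Your dim peak is most likely dead or dying cells. Low FSC and higher SSC after a thaw and an hour's wait fit well, and the stringiness is DNA released from lysed cells.

The files are probably usable. Gate tightly on the higher FSC lymphocytes, exclude doublets and check the time plot for clogs. If the dim peak disappears, report the remaining median, noting that viability was judged by scatter. Early apoptotic cells can slip through, so treat small differences cautiously.

For the other half:

1. Treat with DNase I at 100 µg/ml for 15 minutes at room temperature in medium containing magnesium and no EDTA, then spin at 300 g for 8 minutes.
2. Rest overnight in complete medium at 1 to 2 million cells/ml, then count with trypan blue. If they're already labelled and timing matters, run them today.
3. Label, filter through 40 µm mesh and keep on ice until your slot.
4. Borrow DAPI (0.1 to 1 µg/ml) or propidium iodide (1 µg/ml), whichever avoids your SNAP channel, and add it five minutes before running, unfixed.

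If the dim cells take up the dye, that settles it. If they exclude it but remain small, annexin V should reveal early apoptosis. Should viability stay below about 70%, clean up over Ficoll or thaw another vial.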